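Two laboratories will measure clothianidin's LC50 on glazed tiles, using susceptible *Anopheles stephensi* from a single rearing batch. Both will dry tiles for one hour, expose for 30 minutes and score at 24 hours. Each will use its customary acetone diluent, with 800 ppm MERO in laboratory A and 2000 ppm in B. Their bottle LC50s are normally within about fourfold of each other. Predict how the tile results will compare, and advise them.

Model answer: Differences between colonies are the familiar source of disagreement, but these mosquitoes share one rearing batch.

The laboratories are, however, taking slightly different formulations into a new format. An ingredient that has a modest influence in one setting can dominate in another, so neither the old potency nor the old level of agreement is assured.

That ingredient here is MERO. Insecticides that work in acetone alone keep roughly their bottle potency per area, whereas those needing MERO can be about 10–200 times weaker on tiles. Clothianidin also becomes far more dependent on how much MERO is present. These are empirical facts with no known mechanism, and the sizes rest on little evidence. Both LC50s should rise, to roughly 50 mg/m² in A and 1 mg/m² in B. Laboratory A might be blamed for faulty coating, or its mosquitoes judged resistant.

They should agree on one MERO concentration before testing any insecticide, starting at 2000 ppm and verifying tolerance with adjuvant-only controls. Both should then use the same coating volume and run fivefold dilutions from 500 to about 0.006 mg/m², without centring on their bottle values. After adding doses around the transition, they should check that mortality levels off near 100% on independently coated batches. Any shared provisional discriminating dose should be twice the tile LC99.9, with MERO, volume and timings unchanged thereafter.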